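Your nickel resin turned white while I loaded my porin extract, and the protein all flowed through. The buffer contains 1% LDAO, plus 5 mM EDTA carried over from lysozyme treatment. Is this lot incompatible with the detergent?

The EDTA is almost certainly responsible: 5 mM strips the nickel, leaving white resin that cannot bind your protein. Standard nickel resins tolerate 1% LDAO.

1. Keep the flow-through cold, since your porin should be recoverable.
2. Wash the resin with five column volumes of water, recharge with two of 100 mM nickel sulfate, then rinse with water and equilibrate in EDTA-free LDAO buffer. It should be blue-green again.
3. Remove EDTA and dissolved nickel from the flow-through by desalting or thorough dialysis, keeping 0.1% LDAO present.
4. Reload a small portion at pH 8 and check binding by SDS-PAGE before loading the rest.

Next time, wash the membranes in EDTA-free buffer before extraction. If EDTA must stay, use a chelator-resistant resin such as Ni Sepharose excel.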